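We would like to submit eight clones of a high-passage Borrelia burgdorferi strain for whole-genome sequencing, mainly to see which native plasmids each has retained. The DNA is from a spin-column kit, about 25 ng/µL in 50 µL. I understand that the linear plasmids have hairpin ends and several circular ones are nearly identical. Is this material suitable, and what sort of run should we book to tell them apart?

Yes, about 1.25 µg per clone should be enough. I would book Oxford Nanopore sequencing with native ligation barcoding, with all eight on one MinION flow cell. Long reads span the shared stretches that make the cp32 plasmids hard to separate, and column DNA is usually long enough.

- Confirm the concentration by Qubit, since absorbance often overestimates it, and check that much of the DNA exceeds 10 kb. If it is badly sheared, re-extract gently.
- Aim for 50 to 100-fold coverage, or roughly 75 to 150 Mb per clone. Ask for no size selection, which can remove small plasmids.
- Hairpin ends do not prevent plasmid detection, because internal breaks accept adapters. They can produce foldback reads and artificial inverted repeats in assemblies.
- Call presence by mapping to the parental reference and checking depth over unique regions, particularly the PFam32 partition genes. Assemblers can drop or merge plasmids, and low depth may mean only some cells retain one.

If the parent has a complete reference and you only need presence or absence, Illumina 2 × 150 bp at similar coverage is sufficient and often cheaper. For B31 derivatives, the established multiplex plasmid PCR is cheaper still. Either way, include the earliest parental stock you have as a control.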